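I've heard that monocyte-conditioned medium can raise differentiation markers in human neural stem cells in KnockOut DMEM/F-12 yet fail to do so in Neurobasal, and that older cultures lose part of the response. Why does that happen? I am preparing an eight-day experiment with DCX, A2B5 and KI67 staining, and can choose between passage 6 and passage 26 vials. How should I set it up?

The mechanism is unknown, although the pattern is clear in at least one embryonic stem cell-derived line. With B27 as the supplement, DCX and A2B5 rise in KnockOut DMEM/F-12 and stay flat in Neurobasal, while KI67 drops in either. Neurobasal might conceal the response, or KnockOut DMEM/F-12 might enable it. Which is closer to the brain is also an open question.

At passages 20–30, that line still raises DCX but no longer raises A2B5. Passaging is the probable cause, though differences between frozen batches have not been excluded. The older cells do retain other glial readouts, and NG2 positivity after differentiation without conditioned medium actually increases with passage.

Condition serum-free medium for 48 hours with 2 × 10^5 CD14+ monocytes per 200 µl. Apply it at 5%, 12.5% and 25% against matched cell-free medium, change 80% on day 4, and count total and stained cells on day 8. Follow any flat result with both bases on one plate, including a known inducer.

For your first run, thaw passage 6 and use KnockOut DMEM/F-12 with 2% B27.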